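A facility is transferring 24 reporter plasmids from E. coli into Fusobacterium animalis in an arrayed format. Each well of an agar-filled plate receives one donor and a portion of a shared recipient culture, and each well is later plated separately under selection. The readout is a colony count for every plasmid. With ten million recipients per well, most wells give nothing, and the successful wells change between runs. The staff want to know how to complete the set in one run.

Each independent transconjugant comes from a rare event, with a probability p of about 10^-8 to 10^-7 per untreated recipient. A well containing R recipients therefore gives an approximately Poisson count with mean pR, and is empty with probability exp(-pR).

Across k wells, the chance of any being empty is at most k × exp(-pR). Setting this to 0.05 gives pR = ln(20k), or k × ln(20k) events altogether. For 24 plasmids, each well needs a mean of 6.2 events, which means about 60 to 600 million untreated recipients. Add a margin for weaker donors.

Because R is inversely proportional to p, quadrupling efficiency cuts the requirement to a quarter. Ethanol pretreatment can do about that much in F. animalis. Borrowing a 42°C shock from other bacteria may leave p unchanged. The procedure follows from this.

1. Grow the diaminopimelate (DAP) auxotrophic donors for about 9 hours. Grow the recipient anaerobically for about 6 hours in tryptic soy broth with 5 µg/mL hemin and 1 µg/mL menadione.
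2. Collect each culture at 3,500 × g for 5 minutes and wash in antibiotic-free medium.
3. Keep the recipient batch in 12% (vol/vol) ethanol for 15 minutes, then wash and divide it.
4. Combine each portion with its donor in 1 mL of supplemented broth and spin at 1,500 × g for 5 minutes.
5. Spot on Columbia agar containing hemin, menadione and 300 µM DAP. Incubate anaerobically at 37°C for 18 to 20 hours.
6. Select anaerobically without DAP, using 5 µg/mL thiamphenicol if that is the marker, and verify each construct.

The factor of four is known for only one strain and has no established mechanism. Estimate your own from replicate cultures split among ethanol, heat and no treatment, counting viable cells before and after. Yield is the product pR, so killing can cancel a gain in p. Soften the exposure if survival is low, and choose both treatment and donor ratio by colonies per well.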